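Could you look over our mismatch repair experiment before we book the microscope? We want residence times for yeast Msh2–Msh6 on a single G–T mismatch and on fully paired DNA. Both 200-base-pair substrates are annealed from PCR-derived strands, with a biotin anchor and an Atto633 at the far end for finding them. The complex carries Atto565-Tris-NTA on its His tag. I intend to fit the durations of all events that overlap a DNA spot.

A quick fit could report the lifetime of a dye contact as a repair intermediate. Atto633 reportedly interacts with Atto565-Tris-NTA, and such events would pass your overlap test perfectly. Off-spot background cannot correct them, and photobleaching leaves a residue that may still stick.

Make the dye removable. Place a restriction site roughly six bases in from the labeled primer's 5′ end, and verify a single cut that leaves the mismatch and generous flanks anchored. Load and map each substrate in turn under weak illumination, alongside fiducial beads. Digest in the chamber with the shutters closed and the stage untouched, having found the spot-loss plateau beforehand against an enzyme-free control. Flush out enzyme, fragments and buffer. Reimage, correct drift and keep only positions that lost their signal. Then record as you inject Msh2–Msh6. Stain a spare digested chamber to confirm that the DNA stays put.

Nobody should assume a size for this effect, since the evidence is qualitative. Measure it on cut and uncut paired DNA, with labeled complex and with label only. Matching behavior would let you omit the digest.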